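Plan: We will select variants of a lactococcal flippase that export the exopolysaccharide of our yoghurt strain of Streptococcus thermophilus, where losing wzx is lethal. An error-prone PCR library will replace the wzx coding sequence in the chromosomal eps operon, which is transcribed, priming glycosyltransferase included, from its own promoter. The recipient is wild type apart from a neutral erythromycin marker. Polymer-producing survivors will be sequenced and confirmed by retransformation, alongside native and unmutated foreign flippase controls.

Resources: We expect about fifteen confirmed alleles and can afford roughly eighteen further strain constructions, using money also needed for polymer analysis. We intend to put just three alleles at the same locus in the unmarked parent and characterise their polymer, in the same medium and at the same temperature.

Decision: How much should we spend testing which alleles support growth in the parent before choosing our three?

Our selection already asks each allele to support growth under almost exactly the conditions in which we will use it. The variant sits in single copy at the wzx locus, is expressed from the eps promoter, and has to keep our own strain alive. Moving it to the parent changes only the erythromycin marker, which is neutral.

A separate growth screen would be valuable if selection had placed a lighter load on the flippase. Losing wzx is presumably lethal because lipid-linked repeat units accumulate and tie up the carrier needed for wall synthesis. A weak variant might therefore survive with reduced priming activity and fail at the normal rate. But our priming glycosyltransferase is in its native operon under native control, so the variants will have faced that rate already. There is likewise no plasmid overexpression to flatter them, and no change of medium or temperature to expose a marginally stable protein.

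Suppressors are the other plausible trap. A cell could survive with a useless flippase by shutting down polymer synthesis, but we are keeping only producers. A subtler mutation could reduce synthesis or assist export, but retransformation separates the allele from its original background, and the native and unmutated foreign controls show us what success and the starting level look like. A confirmed allele will thus have passed the relevant test twice.

Testing all fifteen in the parent would use fifteen of our eighteen or so constructions, twelve more than we need, most likely to learn that they all grow. The alleles may well differ in polymer yield or chain length, but a growth test would not tell us that, and it would consume money for the analysis that can. Even an unexpected failure would become apparent while we built the chosen strain, and would cost us only a replacement construction.

We can be quite confident that the confirmed alleles will support growth in the parent, so we should spend nothing on testing this beforehand. We will choose three from the sequences and retransformation results, construct those directly, and keep the remaining money for characterising their polymer.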